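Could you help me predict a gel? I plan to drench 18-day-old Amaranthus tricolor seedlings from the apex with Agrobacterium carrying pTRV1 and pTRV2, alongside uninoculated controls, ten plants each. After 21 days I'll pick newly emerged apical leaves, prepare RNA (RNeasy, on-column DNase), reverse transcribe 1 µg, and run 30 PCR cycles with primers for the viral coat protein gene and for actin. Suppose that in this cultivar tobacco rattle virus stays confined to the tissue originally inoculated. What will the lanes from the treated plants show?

I start with where the sampled leaves come from. They emerge during the three weeks after the drench, so they would ordinarily acquire viral RNA through systemic movement, which this cultivar does not allow.

I do wonder about drenching the apex, since tiny leaves present that day could count as inoculated tissue. However, a drench reaches enclosed primordia poorly, and a seedling this young should produce several leaves in 21 days. The youngest ones should therefore consist of new growth, so I would pick those and avoid older leaves that were wetted.

I also consider surviving Agrobacterium, because pTRV2 carries the coat protein gene and its DNA could amplify without any infection. To give a clear band, enough bacteria would have to reach the new leaves, and their plasmid would have to survive both RNA purification and DNase. At 30 cycles I would expect a faint trace at most, which a reaction without reverse transcriptase would identify.

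So I expect the treated lanes to show an actin band and no coat protein band, just like the uninoculated controls. Actin confirms usable cDNA, while a sample of originally inoculated tissue would help show that the inoculation and viral primers worked.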